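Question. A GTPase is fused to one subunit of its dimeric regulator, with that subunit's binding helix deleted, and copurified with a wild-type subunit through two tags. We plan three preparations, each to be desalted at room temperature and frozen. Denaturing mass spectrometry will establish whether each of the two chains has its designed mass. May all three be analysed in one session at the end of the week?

Model answer. An assembly held together noncovalently will spend time in solution after purification, and such assemblies can rearrange while they wait. This deletion can indeed free the unfused subunit, even though the dimer interface is untouched. The wild-type homodimers that result may conceal a defect in an activity assay, which is why a normal rate shows dispensability only in a verified, intact complex.

To mislead, however, the rearrangement must alter the quantity being measured. Here that quantity is the mass of each separate chain. Changing partners alters no covalent bond, and denaturation will pull the subunits apart anyway.

A single session is therefore suitable. Thaw the three samples, run them with the usual calibrant and blanks, and compare each chain's mass with its calculated value.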